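For at least one pancreatic cancer line carrying a model antigen, injected subcutaneously into immunocompetent mice, one dose of depleting anti-CD8 at inoculation lets tumors establish in every animal and grow faster than without depletion. It temporarily removes the CD8 cells that restrain the new graft. By about three weeks, CD8 cells have returned, infiltrate the tumor abundantly and carry exhaustion-associated markers. It is tempting to read this recovery as a normal immune response, but doing so could make an effective immunotherapy look useless.

In some models, briefly blocking the immune response at implantation prevents later cures by radiation plus anti-CTLA4. Anti-CD8 does this when therapy starts while CD8 counts are still low. Blocking lymphocyte trafficking at implantation does it even though blood counts fully recover. Blocking CD40L at implantation also defeats the therapy and eliminates tumor-specific CD8 cells bearing the residency marker CD103, while tumor size and antigen-specific cell numbers look normal. Failure of this combination when started three weeks after anti-CD8 is unproven, but is a risk to control for.

The infiltrate that returns after anti-CD8 does retain some function. A single high dose of local radiation raises its interferon gamma production and controls tumor growth, even when new T cell entry is blocked from around the time of radiation.

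To improve take, give one 200 µg intraperitoneal dose of a validated CD8-depleting antibody on day 0, when injecting 2.5–5 million tumor cells. This sacrifices the initial CD8 response. Waiting about three weeks before harvest or treatment is workable, though not known to be the best timing. An infiltrate forms in both flank tumors and dorsal window chambers. With other lines, sites or antibody clones, allow for poorer take or slow, incomplete recovery.

By default, leave mice undepleted if tumors establish reliably. Otherwise, pilot anti-CD8 against an isotype control, following take and counting blood CD8 cells at about day 3 and then weekly. If take improves, and CD8 counts fall and then return to near control levels by your planned start, use the method. If not, hold off and revisit the antibody, dose and waiting time, within humane endpoints.

For immunotherapy experiments, whatever the counts show, give undepleted controls the same therapy at a similar tumor size, and stain tumor-specific CD8 cells in both groups' tumors for CD103. Do not reject a therapy on its failure in depleted mice alone.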